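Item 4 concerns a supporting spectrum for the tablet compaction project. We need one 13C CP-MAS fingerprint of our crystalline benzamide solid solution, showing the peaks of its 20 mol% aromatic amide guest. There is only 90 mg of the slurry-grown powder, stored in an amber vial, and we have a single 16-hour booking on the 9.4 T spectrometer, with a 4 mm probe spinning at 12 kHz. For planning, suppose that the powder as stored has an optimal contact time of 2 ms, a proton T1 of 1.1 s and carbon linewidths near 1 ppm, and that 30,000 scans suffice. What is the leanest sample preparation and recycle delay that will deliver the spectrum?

The time budget comes first. Cross-polarization draws on proton magnetization, so the proton T1 governs repetition, and sensitivity per hour peaks near 1.26 times T1, or 1.4 s. With 2 ms of contact and about 30 ms of acquisition, 30,000 scans take roughly 12 hours, leaving four for setup. Waiting five times T1 would take about 46 hours, and the intensities would still not be quantitative. The decoupling duty cycle at 1.4 s is around 2%, which is ordinary for this probe.

The result that would defeat the purpose is a spectrum without visible guest peaks. Saturation could cause that if the guest relaxed much more slowly than the host, but in a solid solution proton spin diffusion gives both a common T1. Dilution to 20 mol% is already allowed for in the scan count. Some aromatic overlap is inevitable, although 1 ppm lines are reasonable for a fingerprint, and further processing would not separate coincident shifts.

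Spurious peaks are no greater concern. At 9.4 T, spinning at 12 kHz puts sidebands about 119 ppm from their parents, outside the aromatic and carbonyl region. Frictional heating at this speed is modest and gives little reason to expect a new phase.

The planning values describe the powder as stored, so treatment has nothing to offer. A relaxation dopant would save time that is not needed, while grinding or recrystallization could alter the form being documented. Slurry-grown powder should pack directly, and 90 mg is about enough to fill a standard 4 mm rotor.

Pack the powder as stored into the 4 mm rotor, with no pretreatment. Use a 1.4 s recycle delay and 2 ms contact time, and collect 30,000 scans in about 12 hours. On the stated figures, I am confident this delivers the fingerprint within the booking.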